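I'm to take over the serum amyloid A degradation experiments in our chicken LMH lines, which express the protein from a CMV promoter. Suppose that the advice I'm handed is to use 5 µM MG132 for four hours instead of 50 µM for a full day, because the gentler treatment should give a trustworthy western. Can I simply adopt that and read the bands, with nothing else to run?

No. It's a sensible first condition, but I have to verify it.

The trouble with the day-long, 50 µM treatment is definite. In these cells it reduces the transgene's message, and the protein dwindles in both lysate and medium where I'd have expected a build-up. That a gentler treatment avoids this is unproven. Toxicity might be responsible, but so might an effect on transcription or RNA decay that persists at 5 µM. An unchanged band could then hide slower synthesis offsetting slower destruction.

I'll therefore pair each blotted sample, vehicle included, with RT-qPCR for the transgene on DNase-treated RNA. I'll keep RNA input equal and look at raw reference Ct values. I also need viable counts and a polyubiquitin blot, because the lower dose must still inhibit the proteasome. Four hours may leave nothing detectable in the medium, so I'll work from lysates.

I'm going ahead at 5 µM with those measurements. If all pass, I'll trust the bands. If the message still drops, I'll get my answer from a short chase.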